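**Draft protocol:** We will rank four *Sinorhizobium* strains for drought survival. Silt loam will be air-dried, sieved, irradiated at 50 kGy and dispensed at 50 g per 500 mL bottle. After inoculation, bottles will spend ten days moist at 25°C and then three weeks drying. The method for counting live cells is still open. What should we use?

**Comments:** The choice depends on an inactivation step whose completeness is never measured. Such steps often leave a trace, which a responsive system amplifies. In neural tracing, a receptor meant to be off apparently leaks enough to admit tracer to bystander cells, which are then counted as connections.

Your bystanders would be native bacteria that survive irradiation and multiply during the moist period. Counting them could make a drought-sensitive strain look hardy.

*Deinococcus* can withstand heavy irradiation in dried soil, so even 50 kGy needs verification. Use plate counts, as follows.

1. Rewet, incubate and plate samples of each batch, keeping plates at least a week.
2. If colonies appear, autoclave all bottles of moist soil for 20 minutes at 123°C, and retest.
3. Take uninoculated bottles through both phases, plating at every sampling.
4. Identify each colony type by strain-specific PCR, and rank strains on confirmed counts.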